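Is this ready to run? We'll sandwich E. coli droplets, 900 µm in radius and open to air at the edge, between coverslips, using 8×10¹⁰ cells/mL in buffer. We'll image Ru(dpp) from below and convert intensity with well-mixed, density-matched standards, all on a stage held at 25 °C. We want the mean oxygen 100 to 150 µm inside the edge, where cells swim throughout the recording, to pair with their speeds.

Temperature is the usual worry with this dye, but your droplets and standards share a controlled stage.

I looked harder at whether the sample stays optically like its standards, since anything that dims it locally gets read as a change in concentration. That may well happen in your droplets. Oxygen reaches about 300 µm inward, and beyond that, cells stop swimming and settle between dye and objective. The anoxic centre then looks oxygenated. For a whole-droplet map, you would have to outline that core in every frame, label it anoxic and convert only the motile shell.

However, the error requires settled cells beneath the pixels you use. Your ring contains swimmers, which stay vertically mixed like your standards, and false values at the centre never enter its average. Subtract background, normalise to the air-saturated signal and apply your calibration as planned.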